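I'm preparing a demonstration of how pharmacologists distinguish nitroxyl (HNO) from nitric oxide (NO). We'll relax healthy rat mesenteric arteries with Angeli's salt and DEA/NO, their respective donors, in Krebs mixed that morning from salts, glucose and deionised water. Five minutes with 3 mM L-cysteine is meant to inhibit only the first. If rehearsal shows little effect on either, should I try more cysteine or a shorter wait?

Both adjustments assume that you would be short of scavenger. Yet you are also asking a fleeting molecule to keep its identity in the bath. A catalytic impurity can turn such a molecule into an active relative that the scavenger doesn't remove, and a generous excess may then achieve little.

Here the suspected impurity is copper, which your recipe leaves unchelated, and the relative is NO. That mechanism is unproven, but the failure is real. In these arteries, millimolar cysteine added only minutes before can leave the Angeli's salt curve within noise of its control. Your audience would conclude that the two donors are alike, or that yours supplies no HNO.

Change the buffer first, ideally before rehearsal, because EDTA restores the inhibition. Include about 26 µM from mounting onward, keep cysteine at 3 mM for five minutes, and confirm with Angeli's salt that this much chelator suffices. Rehearse on the same kind of animal you'll use on the day. Spare diabetic vessels can show inhibition even without EDTA and would give false reassurance.

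Display whole curves, since relaxation may still exceed 90% despite a clear shift. Have the audience accept either a rightward shift or a lower maximum as inhibition, and describe it as supporting HNO rather than proving it.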